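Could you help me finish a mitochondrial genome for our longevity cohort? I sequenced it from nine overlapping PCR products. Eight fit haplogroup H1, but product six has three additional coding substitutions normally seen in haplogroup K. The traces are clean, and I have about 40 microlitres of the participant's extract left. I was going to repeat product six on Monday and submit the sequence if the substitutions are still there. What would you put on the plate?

Put all nine reactions on it, using the extract as template. Two lineages divided by product suggest a sample exchange. Product six is the likeliest stray, but if your participant really is K, it will reproduce while the other eight remain wrong.

Read six completely, including overlaps, and read sites separating H1 from K in the others. Assign each independently. If everything is now H1, replace six entirely. If the others turn K, resequence the whole genome. If both lineages remain, hold the submission and investigate contamination or nuclear copies.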